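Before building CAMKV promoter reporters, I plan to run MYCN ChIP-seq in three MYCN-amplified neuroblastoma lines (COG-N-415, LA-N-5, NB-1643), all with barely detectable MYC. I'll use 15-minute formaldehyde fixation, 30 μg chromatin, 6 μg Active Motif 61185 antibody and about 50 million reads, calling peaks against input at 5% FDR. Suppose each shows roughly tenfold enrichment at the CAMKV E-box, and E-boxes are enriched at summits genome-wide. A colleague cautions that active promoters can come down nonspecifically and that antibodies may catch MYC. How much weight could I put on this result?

The telling detail is that E-boxes are enriched at the peak summits. Nonspecific recovery of active promoters follows open, heavily transcribed chromatin, and has no particular reason to centre on the motif that MYCN–MAX recognises. Input does not fully remove that background, but the summit pattern indicates that your immunoprecipitation is largely specific. Against that backdrop, roughly tenfold enrichment over the CAMKV E-box in all three lines is much better explained by real occupancy than by a sticky promoter.

MYC binds the same motif, so the summits cannot exclude cross-reactivity, but abundance makes it negligible here. These lines have amplified MYCN and barely detectable MYC. Even an antibody that recognised both equally would recover overwhelmingly MYCN.

You could therefore put considerable weight on the result as evidence that MYCN occupies the CAMKV promoter in these cells, and neither caution is a reason to delay. Build the reporters around the peak, comparing the intact and mutated E-box, to answer the next question of whether that site drives transcription.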